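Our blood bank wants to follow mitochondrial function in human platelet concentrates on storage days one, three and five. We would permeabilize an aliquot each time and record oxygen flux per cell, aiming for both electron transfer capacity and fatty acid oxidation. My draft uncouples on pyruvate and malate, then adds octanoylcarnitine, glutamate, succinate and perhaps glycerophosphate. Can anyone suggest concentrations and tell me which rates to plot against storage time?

The most useful change is to move octanoylcarnitine into its own chamber. In platelets uncoupled on pyruvate and malate, adding it at 0.5 mM can be followed by a fall in flux, so your final rate could underestimate capacity. The size and frequency of that fall are not established, which means you can't count on it cancelling between storage days.

For capacity, give the permeabilized platelets 5 mM pyruvate, 2 mM malate, 1 mM ADP and 10 µM cytochrome c. Step up the CCCP until respiration rises no further, then add 10 mM glutamate and 10 mM succinate. Read the steady rate. If you include glycerophosphate, add it next and titrate CCCP again, because platelets then need more uncoupler to reach their maximum.

Name the substrates when you report this number, and use the same set throughout storage. A fuller mixture with glycerophosphate and early octanoylcarnitine gives platelets a higher rate, so your result is the capacity on the mixture you chose.

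For fatty acid oxidation, run another aliquot alongside, without CCCP. Add 1 mM ADP and 0.1 mM malate and let the flux settle to give a baseline. Then add 0.5 mM octanoylcarnitine and 10 µM cytochrome c, in that order, and calculate:

Fatty acid oxidation = flux after cytochrome c − flux on low malate.

It may seem odd to use the same reagent I just told you to remove, but the concern is with adding it after uncoupling. When it goes in early, ADP-stimulated platelet rates on pyruvate and malate are comparable to those without it.

Run both chambers on days one, three and five, and normalize to platelet count. Plot the uncoupled plateau from the first and the baseline-subtracted rate from the second as your two storage curves.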